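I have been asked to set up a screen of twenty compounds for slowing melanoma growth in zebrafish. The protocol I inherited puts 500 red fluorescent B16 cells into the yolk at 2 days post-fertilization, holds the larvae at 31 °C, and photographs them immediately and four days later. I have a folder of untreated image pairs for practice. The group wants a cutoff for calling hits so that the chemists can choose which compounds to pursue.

The natural first move is to divide the last image by the first and flag anything well below vehicle. But day four is 6 days post-fertilization. B16 in yolk can approach double its starting burden by day three and then crash, so I could be scoring what survives the crash. A compound that slowed division while also dampening rejection might look useless.

I cannot simply switch to day three, either. Labs get different results, and some yolk grafts stay level or shrink from the outset. I need to see our own curve before choosing a cutoff.

1. I will define B as projected area times mean fluorescence, summed over the main mass and secondary sites, and test its proportionality to known injected cell numbers.
2. I will inject one preparation into either yolk or perivitelline space, both at 31 °C. Culture conditions must stay constant, since fibrin-selected cells can climb higher.
3. I will photograph daily and plot 100 × B(t)/B(0), marking larval age and days since injection. The screen belongs at a site where controls actually grow.
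4. If controls peak, I will lock that day before screening. B(peak)/B(0) will measure net growth and B(final)/B(peak) will measure persistence. Without a peak, I will use B(final)/B(0).
5. If burden falls, I will run a tolerated dose of dexamethasone against vehicle. Rescue would suggest host rejection without identifying the cells responsible. If the fall continues, I will examine drug activity, larval health, and reporter loss.
6. I will count distant foci separately, because a shrinking graft can still spread. Any question about vessel exit gets a pericardial injection, scored at 12 hours as extravasated over total tumor area in the tail.

Then I can set the hit cutoff from the variation in vehicle growth ratios at the chosen site and day.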